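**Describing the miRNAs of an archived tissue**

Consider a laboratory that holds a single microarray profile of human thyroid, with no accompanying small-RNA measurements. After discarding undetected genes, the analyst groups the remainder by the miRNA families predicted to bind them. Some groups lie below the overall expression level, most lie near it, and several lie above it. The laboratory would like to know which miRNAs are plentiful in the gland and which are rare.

Only downward shifts speak to this question. Test each family's targets for lower expression than all expressed predicted targets, using one-sided tests, and treat the lowered families as candidates for high abundance. Report all others together as showing no detected repression.

Extending the scale upward fails because miRNAs with elevated targets are not detectably rarer than those with typical targets. Many of the latter are probably already too rare to repress measurably. Elevated sets also tend to carry long, GC-poor 3′UTRs, so their position may reflect the genes themselves, although causation remains unproven.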